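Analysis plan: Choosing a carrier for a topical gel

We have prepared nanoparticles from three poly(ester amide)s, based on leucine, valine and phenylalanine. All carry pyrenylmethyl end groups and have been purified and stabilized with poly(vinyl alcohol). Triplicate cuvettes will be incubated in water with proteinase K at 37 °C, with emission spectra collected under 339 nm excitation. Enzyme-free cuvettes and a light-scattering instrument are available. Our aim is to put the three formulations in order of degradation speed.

The primary outcome will be time to the maximum of R = I(387 nm)/I(376 nm), with earlier peaks ranked as faster. We will not compare a single endpoint, because R can peak and partly decline, making a fast formulation resemble a slow one.

We expect a water-like baseline near 0.61 and a rise to about 0.67–0.69. Looking for the conventional decrease would therefore miss degradation. Because experience covers few polymers, each formulation's direction and range will be checked after 24 hours in 2 mM NaOH at 37 °C.

Spectra will be taken at 37 °C before enzyme addition, immediately afterwards to exclude an instant shift, every few minutes initially, and then regularly until R stabilizes. We will count ΔR = R(t) − R(0) as degradation when it exceeds three replicate standard deviations and enzyme-free cuvettes show no rise. This threshold is unvalidated.

We will not report percent degraded or interpret a decline as recovery. Since the peak precedes completion, count rates at fixed detector settings will track particle loss, and mass spectrometry will confirm cleavage.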